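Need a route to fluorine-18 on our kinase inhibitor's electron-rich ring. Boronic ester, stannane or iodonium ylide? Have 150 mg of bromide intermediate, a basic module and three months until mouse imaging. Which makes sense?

I'd make the pinacol boronic ester and use copper-mediated fluorination. It is one step from your bromide, handles electron-rich rings and suits a basic module.

Borylate 25 to 30 mg first, using bis(pinacolato)diboron (1.5 equivalents), Pd(dppf)Cl2 (5 to 10 mol%) and potassium acetate (3 equivalents) in dioxane at 85 °C. Boc-protect any free amine or azole NH, and keep chromatography brief because these esters suffer on silica.

For labeling, start with 10 µmol of precursor and 15 to 20 µmol of Cu(OTf)2(py)4 in 600 µL of 2:1 DMA/n-butanol, at 110 °C for 15 minutes under air. Elute the fluoride with tetraethylammonium triflate or minimal tetrabutylammonium bicarbonate, since the usual carbonate load suppresses the reaction. If conversion is low, try stirring the dried fluoride with the copper solution for 5 minutes at room temperature before adding the boronate, which may save you using more precursor. Even 5% isolated yield is enough for mice.

Keep half your bromide in reserve, and switch if you have no useful labeling by week five. The stannane is the better choice if the boronate won't form or survive purification, though it adds tin testing. The ylide is harder to make around oxidizable nitrogens, so save it for a scaffold that poisons copper. You can check for that now by spiking a model boronate labeling with one equivalent of your bromide.

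Develop the HPLC separation early with the fluorinated standard and the protodeboronated compound. That byproduct elutes close by and may compete for your kinase, and a pentafluorophenyl column often resolves it.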